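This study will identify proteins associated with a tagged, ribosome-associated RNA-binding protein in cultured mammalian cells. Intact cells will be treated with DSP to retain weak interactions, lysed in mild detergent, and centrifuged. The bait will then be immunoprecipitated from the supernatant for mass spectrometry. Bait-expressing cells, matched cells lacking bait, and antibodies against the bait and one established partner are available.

**Rationale.** The DSP dose will be fixed first, because it determines how much bait is available for capture. Standard doses of 0.5–2 mM can be about 100-fold too high for an FMRP fragment, probably because crosslinked assemblies sediment during clearing. Our provisional dose is therefore 10 µM. Its extension to other baits is plausible but unproven, so we will titrate. A series ending at 50 µM could miss the soluble window entirely.

**Dose selection.**

1. We will prepare fresh 10 mM DSP (4.04 mg/mL) in dry DMSO and dilute it into 100× stocks.
2. Washed cells in PBS will receive 0, 0.5, 1, 5, 10, 25, 50 or 100 µM for 30 minutes at room temperature. Cell density and volume will be held constant, with reagent per cell preserved during scale-up.
3. Reactions will be quenched for 15 minutes in 20 mM Tris, pH 7.5.
4. Cells will be lysed in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Both supernatant and pellet will be retained.
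5. Equal cell equivalents will be blotted under reducing conditions for bait and partner.
6. For each protein, we will plot pellet signal divided by soluble signal. We will select the highest dose before either ratio clearly exceeds its untreated value. If 0.5 µM already raises it, we will test lower doses.

**Verification.** Soluble bait may simply be uncrosslinked, and a benefit over omitting DSP cannot be assumed. We will look for larger species on a non-reducing gel, compare partner recovery with and without DSP, and confirm bait enrichment before mass spectrometry.

**Scoring.** At least three replicates will be scored against identically crosslinked cells lacking bait. Hits will be reported as associations that may be indirect or RNA-bridged. Any change in bait, expression level or lysis buffer will require a new titration.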